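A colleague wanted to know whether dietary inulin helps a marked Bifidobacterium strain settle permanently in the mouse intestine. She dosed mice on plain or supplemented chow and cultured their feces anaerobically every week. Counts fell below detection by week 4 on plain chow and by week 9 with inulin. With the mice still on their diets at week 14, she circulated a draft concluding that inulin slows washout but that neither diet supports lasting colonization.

Review: The data show that inulin prolongs detectable shedding, but final carriage remains undetermined. Gut contents can harbor a strain through months of negative feces, sometimes well above the fecal detection limit. That knowledge rests on limited enterobacterial work, so she must check it for Bifidobacterium.

She should take all the mice to one endpoint, collect final feces, and immediately sample the proximal small intestine, ileum, cecum and colon separately, avoiding carryover. The contents should be weighed, homogenized, diluted and cultured anaerobically on the same selective agar. Each load in CFU/g is colonies × dilution factor × suspension volume ÷ (plated volume × sample mass), with a single colony defining that sample's limit.

The revision should give loads and the share of positive mice for each segment, comparing diets with a rank-based test. Colonies from fecal-negative mice need their identity confirmed before she reports carriage without detectable shedding. If nothing grows, she can call the strain undetected at the stated sites and limits. Without these samples, the claim about lasting colonization should be removed.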